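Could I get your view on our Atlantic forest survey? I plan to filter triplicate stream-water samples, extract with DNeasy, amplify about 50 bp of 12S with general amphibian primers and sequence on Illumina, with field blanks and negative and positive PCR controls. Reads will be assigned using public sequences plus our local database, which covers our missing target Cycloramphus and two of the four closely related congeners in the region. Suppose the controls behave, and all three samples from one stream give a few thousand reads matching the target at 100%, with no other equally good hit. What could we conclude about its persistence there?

I find it helpful to follow one fragment of DNA from the frog to the result. It leaves a tadpole or an adult in mucus or shed cells, drifts downstream, and is diluted and degraded over hours to days. Could it be a relic of a vanished population? Sediment can preserve DNA, but old material is unlikely to dominate three samples of flowing water. With clean blanks and prompt preservation, I would take it as coming from frogs recently present at or above the sampling point.

The fragment is then filtered, extracted and copied, and all that remains of its identity is about 50 bases. Close relatives can easily be identical over so short a stretch of 12S, and other Cycloramphus may live in the same kind of stream. It takes only one congener sharing that sequence to undo the identification.

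Finally, the read meets the database, where it can only match species that are represented. Two of the four close congeners are missing locally, and unless public records cover them over this fragment, neither could appear as a competing hit. If one of them shed the DNA and shares the barcode, I would see exactly your result: a unique 100% match, thousands of reads, three positive samples and clean controls. That is a realistic alternative, especially when the target has long gone unseen.

I would conclude that the stream holds a Cycloramphus carrying the target's barcode, but that the target's persistence is not yet established. I would sequence this fragment from identified specimens of the two missing congeners, ideally several of each. If all four relatives differ consistently from the target, you have strong evidence that it survives. If any shares the sequence, test the extracts with a more discriminating marker. Meanwhile, this stream deserves priority in searches for adults and tadpoles.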